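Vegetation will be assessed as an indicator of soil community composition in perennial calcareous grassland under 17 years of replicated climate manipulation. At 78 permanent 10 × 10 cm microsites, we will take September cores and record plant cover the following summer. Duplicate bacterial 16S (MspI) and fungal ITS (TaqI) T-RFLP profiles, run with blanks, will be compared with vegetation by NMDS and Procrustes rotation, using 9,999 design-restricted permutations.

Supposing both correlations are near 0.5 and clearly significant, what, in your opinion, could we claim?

The feature that most needs weighing is the interval between the September cores and the following summer's plant survey. It would matter if vegetation at the microsites were largely replaced in that time. In perennial calcareous grassland, however, most plants persist for years, the locations are permanent, and the treatments have had 17 years to act. Modest changes in cover would tend to weaken a match, so the interval gives no reason to distrust a positive result.

The methods suit the question. Duplicates and blanks check the reproducibility and cleanliness of the profiles, while restricted permutations respect the grouping of microsites within the experiment. T-RFLP merges some taxa and misses rare ones, but captures broad differences in composition well enough for this comparison.

A Procrustes correlation of 0.5 corresponds to a residual m² of 0.75, so roughly a quarter of the variation in the scaled ordinations is shared. That describes agreement between the NMDS configurations, whose stress values should accompany it. It is a useful signal, although it leaves considerable mismatch at individual microsites. The agreement could arise through plants influencing microbes, the reverse, or common responses to soil and climate. An indicator can work through any of these routes, so the claim does not require separating them.

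We could therefore claim that plant composition is significantly and moderately concordant with both bacterial and fungal community composition at this fine scale. In this grassland, vegetation would be an informative, partial indicator of the soil community.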